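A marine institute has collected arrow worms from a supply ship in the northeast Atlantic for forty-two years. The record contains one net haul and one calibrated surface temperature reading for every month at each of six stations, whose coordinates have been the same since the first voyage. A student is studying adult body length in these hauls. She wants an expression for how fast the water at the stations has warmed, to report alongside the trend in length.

Write each reading as T = C(s, m) + b × t + error, where C is the long-term mean at position s in month m, t is the centered year, and b is the local warming rate.

Averaging a year's readings gives mean T(t) = mean C(t) + b × t + mean error. The expected slope against year is therefore b plus the slope of mean C over the places and months visited.

That extra term matters when survey routes migrate. It is roughly the spatial temperature gradient multiplied by the yearly shift in position, and it can outweigh warming even after adjustment for latitude and month. Such records call for fitting the same model to sampled and complete regional grids.

Here, however, every year contains the same six positions and twelve months. Mean C is constant, its slope is zero, and the ordinary regression estimates b.

The student can go ahead and fit temperature = station effect + month effect + b × year + error. She should report b as the warming rate at the stations, with an interval allowing for correlated readings.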